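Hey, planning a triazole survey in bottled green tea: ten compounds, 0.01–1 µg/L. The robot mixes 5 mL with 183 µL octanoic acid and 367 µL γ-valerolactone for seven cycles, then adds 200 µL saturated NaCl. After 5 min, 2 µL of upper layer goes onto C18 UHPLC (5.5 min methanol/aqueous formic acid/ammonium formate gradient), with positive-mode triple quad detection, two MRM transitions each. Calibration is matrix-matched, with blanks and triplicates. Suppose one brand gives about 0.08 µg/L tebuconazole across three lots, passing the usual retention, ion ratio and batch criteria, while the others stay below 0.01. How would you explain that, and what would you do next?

A tebuconazole molecule in bottled tea is neutral, stable and hydrophobic. During mixing it enters the octanoic acid droplets, rises with them after salting, and waits unchanged for five minutes. At good recovery it is enriched roughly 25-fold, so 0.08 µg/L delivers about 4 pg to the column, a reasonable amount for a triple quadrupole.

Could a tea constituent travelling with it imitate the signal? Caffeine and catechins elute much earlier, and an impostor would have to match retention, precursor, both fragments and their ratio at eight times the lowest calibration level. That is unlikely. At the source, the molecule may compete for charge with extractant or matrix, but matrix matching largely corrects this, and differences between teas are unlikely to reach eightfold. Carryover also fits poorly with clean blanks and a signal that follows one brand across three lots.

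The likeliest explanation is a real residue from that brand's leaf supply. At roughly 10 g of leaf per litre and partial transfer, a few hundredths of a mg/kg would suffice, which does not itself suggest a violation or health concern. The next steps are to report the finding, refine the concentration by standard addition, and request source leaves and ingredient records to trace it.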